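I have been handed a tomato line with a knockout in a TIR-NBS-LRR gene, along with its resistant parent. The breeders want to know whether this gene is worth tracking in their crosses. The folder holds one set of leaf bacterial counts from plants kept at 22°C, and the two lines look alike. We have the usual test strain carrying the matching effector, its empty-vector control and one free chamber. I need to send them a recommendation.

Before I call this gene dispensable, I should remember Arabidopsis RPS4. Columbia plants lacking it can resist DC3000(avrRps4) normally at 22°C yet be fully susceptible at 24°C, partly because the Columbia-specific gene SNC1 compensates in the cool. That is why RPS4 is best measured near 24°C. The window comes from one laboratory, and results elsewhere are mixed, so I must find out for myself whether tomato does anything similar.

First, I will grow and infect both lines at 22°C, then repeat at 24°C in the same chamber. This matters most, because more replicates at 22°C would leave any cool-dependent backup working. I cannot simply turn the heat far up, since the parent's resistance could fail too.

I will log temperature beside the leaves and match humidity, lighting, plant age and dose between runs. I will keep our usual tomato inoculation procedure and count on days 0, 2 and 4.

Each line gets both strains. Its protection is the mean log10 count with empty vector minus the mean log10 count with effector. The parent's protection minus the knockout's gives the gene's nonredundant contribution at that temperature.

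If both lines remain equally well protected, I will try slightly warmer conditions. If the parent has no protection, I have overheated the plants or the assay has failed. If empty-vector bacteria grow poorly in the knockout, its basal defense is elevated. Any difference needs confirming with independent sowings.

Should the breeders want the backup identified, I will need a candidate mutant, and will compare the parent, both single mutants and the double at both temperatures. Some backups survive warming, so even a persistent null would leave redundancy possible.

My recommendation will name the cultivar and temperature. For now, I can say only that the gene was not detectably required at 22°C.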